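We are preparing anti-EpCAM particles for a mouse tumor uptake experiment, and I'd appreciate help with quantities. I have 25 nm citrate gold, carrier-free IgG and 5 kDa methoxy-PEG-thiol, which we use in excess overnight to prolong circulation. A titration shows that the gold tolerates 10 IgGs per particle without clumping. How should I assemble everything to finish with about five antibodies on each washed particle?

The natural first attempt is to adsorb five IgGs per particle and let PEG cover the remainder. Unfortunately, that can yield washed gold with no measurable antibody, most likely because excess thiol dislodges the protein overnight. Fastening it through a sulfur-ended linker should save approximately half, so start with ten.

Keep these three incubations at 4 °C. Treat the IgG overnight with 2.5 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate in pH 8.6 HEPES-buffered saline. Give the product two hours with bare gold, rechecking for clumping. Then apply your overnight PEG-thiol and wash by centrifugation. Not all groups find the same loss, so make a parallel batch without linker to see for yourself.

Before dosing, count particles from their 450 nm absorbance (ε ≈ 1.1 × 10⁹ M⁻¹ cm⁻¹). Elute with DTT, heat in SDS (95 °C, 15 minutes), and remove the gold. Measure protein by fluorescent SDS-PAGE using plain and PEGylated IgG standards. Your target corresponds to about 1.2 µg per 10¹² particles. Also confirm that the conjugate binds cells better than PEG-only gold.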